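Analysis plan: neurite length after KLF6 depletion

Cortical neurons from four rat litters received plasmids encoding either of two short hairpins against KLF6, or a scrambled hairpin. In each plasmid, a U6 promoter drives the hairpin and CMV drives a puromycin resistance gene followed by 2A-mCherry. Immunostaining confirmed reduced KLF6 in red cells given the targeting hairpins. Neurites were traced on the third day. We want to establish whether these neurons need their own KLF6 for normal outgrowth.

A linked reporter is a concern when KLF6 itself is translated ahead of 2A-mCherry, an arrangement that can hide most of its ability to lengthen neurites. Here, the protein ahead of 2A is a resistance marker. All KLF6 comes from the neurons' unmodified gene, so the plasmids are suitable as built.

We will average the lengths of mCherry-positive neurons within each culture and compare each hairpin with the scrambled control, treating litter as a block. We will report differences with confidence intervals, adjusted for two comparisons, and state whether the hairpins agree.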